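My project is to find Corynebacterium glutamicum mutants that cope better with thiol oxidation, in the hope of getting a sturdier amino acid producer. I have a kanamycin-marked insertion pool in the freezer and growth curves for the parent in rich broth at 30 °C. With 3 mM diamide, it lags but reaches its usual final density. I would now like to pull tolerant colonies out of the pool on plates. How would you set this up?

The natural first move is to pour plates at 3 mM or higher, since the parent survives that. However, diamide can prevent colonies at a small fraction of a dose that only delays broth growth. The likely reason is that cells in liquid jointly exhaust it through their thiols, while scattered cells face a steady supply from the surrounding agar.

1. Center a pilot on one tenth of your broth dose, using 0, 75, 150, 300, 450 and 600 µM. That ratio comes from limited experience with Bacillus subtilis, so your pilot must decide. Pour fresh plates from cooled agar and keep them dark.
2. Use the same thawing, recovery, kanamycin and inoculum as in the full screen.
3. Select the concentration that gives distinct colonies without satellites. Twofold either way can spoil the selection. Start with a 40-hour cutoff, adjusted to how quickly your controls form colonies. If only the controls grow, reduce the dose, because prolonged incubation risks spontaneous mutants. If all plates are crowded, raise it in small steps.
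4. Count colony-forming units (CFU) on kanamycin alone. Cells screened equals CFU/mL × mL per plate × number of plates. Siblings make this a ceiling on independent insertions. Estimate your picking workload from the pilot.
5. Run the screen, transferring early, middle and late colonies to kanamycin plates without diamide.
6. Check every isolate, expecting most to resemble the parent. Add 10 µL of overnight culture, at matched density, to 200 µL of broth with 3 mM diamide. Record the time to OD600 0.5 over 30 hours, with at least three parental wells per plate.
7. Keep isolates that beat the parental mean by more than one standard deviation, and rank them by mutant time divided by parental time.
8. Locate the insertions, build clean deletions and test several doses, since the order can change.

Measure amino acid production and tolerance of other oxidants separately, as this screen establishes neither.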